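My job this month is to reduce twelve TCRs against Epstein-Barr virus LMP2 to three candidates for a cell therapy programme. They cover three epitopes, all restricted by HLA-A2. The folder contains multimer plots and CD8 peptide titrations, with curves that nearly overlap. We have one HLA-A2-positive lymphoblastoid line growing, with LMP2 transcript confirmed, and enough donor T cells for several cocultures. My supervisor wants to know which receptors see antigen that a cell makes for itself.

It would be quickest to let the lymphoblastoid line decide. But one line can show some epitopes of a protein well and others barely at all. Scarce antigen combined with modest avidity could hide a useful receptor, and cell type might matter too. Adding peptide wouldn't expose this, because it bypasses processing.

1. I'll build variation in antigen abundance and lineage into the first experiment, since everything else depends on it. Alongside our line, I'll use an LMP2-boosted derivative and HLA-A2-expressing HeLa transfected with full-length LMP2. I'll check that every antigen source encodes the matching epitopes. Negative controls will be mock-transfected HLA-A2 HeLa and an LMP2-negative B cell counterpart.

2. I'll set effector-to-target ratios from 1:1 to 1:50, counting only TCR-positive cells, and measure IFN-γ and target survival. A pilot will settle the timing.

3. I'll draw a grid of targets against epitopes and tick a box when any receptor for that epitope responds specifically. A tick never transfers between epitopes. If one has no ticks despite good peptide sensitivity, I'll raise expression and try another lineage.

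4. I'll eliminate for nonrecognition only on the basis of ticked boxes. Reactivity to negative controls also disqualifies a receptor.

5. I'll rank the remainder epitope by epitope. As the CD8 curves overlap, I'll test purified, transduced CD4 cells for coreceptor independence. Function will decide, since multimer brightness can mislead either way.

6. I'll confirm finalists on relevant EBV-positive tumour cells. Transfectants only establish that processing is possible, and no line proves presentation in patients.

The support for this concern is narrow, coming from a single hepatitis B epitope with the cause unresolved. If my targets disagree, I'll titrate LMP2 within one background, then compare backgrounds using the same construct at similar antigen and HLA levels.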